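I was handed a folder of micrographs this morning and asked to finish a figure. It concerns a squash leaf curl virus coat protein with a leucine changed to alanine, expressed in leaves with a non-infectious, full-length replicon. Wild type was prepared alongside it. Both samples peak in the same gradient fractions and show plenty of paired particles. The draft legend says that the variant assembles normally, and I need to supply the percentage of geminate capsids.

Most people would start by counting pairs, but that could hide total failure. With full-length DNA, a protein with a broken interface can still make plentiful doubles, two neighbouring isometric shells that band like wild type. I need to read the junctions. I'll set criteria on wild type and score blind, accepting only pairs with a straight, full-width dividing line as geminate. Rounded pairs without it are doubles, and unclear ones get listed separately. Then I'll compare geminates/(geminates + doubles + singles) between samples. Until then, my legend says "paired particles".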